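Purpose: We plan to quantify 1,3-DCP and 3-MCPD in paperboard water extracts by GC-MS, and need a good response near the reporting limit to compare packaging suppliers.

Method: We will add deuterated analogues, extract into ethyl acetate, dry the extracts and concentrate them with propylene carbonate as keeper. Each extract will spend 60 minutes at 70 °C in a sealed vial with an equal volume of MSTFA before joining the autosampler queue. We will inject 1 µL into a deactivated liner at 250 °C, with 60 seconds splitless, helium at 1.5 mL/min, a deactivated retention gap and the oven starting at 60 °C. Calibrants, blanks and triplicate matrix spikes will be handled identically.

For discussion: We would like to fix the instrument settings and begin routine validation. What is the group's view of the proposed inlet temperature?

By the time our samples reach the inlet, 1,3-DCP and 3-MCPD should already be trimethylsilyl ethers. The extracts are dried, MSTFA is in large excess, and an hour at 70 °C in a sealed vial should be ample for these hydroxyl groups. We are therefore asking the inlet only to vaporise the derivatives, with no reaction to finish there. Silylation also removes the main reason to fear heat, since free chlorohydrins can stick to active surfaces or lose hydrogen chloride to form epoxides. Capped hydroxyls and a deactivated liner make both unlikely at 250 °C.

The keeper deserves a thought because it stays through concentration and goes into the instrument. Propylene carbonate boils at about 242 °C, close to our setting, but such a small amount can evaporate into flowing helium without boiling, so we would not expect it to pool and hold back the analytes. A much cooler inlet would make that more likely. It could in principle exchange with the diol of 3-MCPD to give a cyclic carbonate, but that generally needs a catalyst or stronger heating, and the diol is protected before injection. Any propylene glycol from hydrolysis would use a little of our excess MSTFA and has no chlorine with which to become either analyte.

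We also see little risk of losing vapour. One microlitre of this mixture should expand to a few hundred microlitres, within a standard splitless liner, and a minute at 1.5 mL/min should sweep that liner adequately. The 60 °C start and retention gap should help refocus the sample. Keeper condensing there could affect peak shape, but that depends on its amount and the oven programme, and changing the inlet temperature would hardly cure it.

Finally, sealed vials with excess reagent should protect the derivatives from moisture in the queue. The deuterated analogues will correct for modest losses, although they cannot restore lost signal, and our identically handled calibrants, blanks and spikes will show whether the response near the reporting limit is sufficient.

We are fairly confident that 250 °C is appropriate, so we should fix the settings as proposed and begin validation.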